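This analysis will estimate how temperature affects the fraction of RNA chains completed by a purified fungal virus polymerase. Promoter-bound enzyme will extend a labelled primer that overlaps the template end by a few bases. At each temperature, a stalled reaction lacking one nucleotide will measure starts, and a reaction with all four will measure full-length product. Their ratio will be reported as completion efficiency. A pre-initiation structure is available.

The ratio assumes equal priming in both mixes. On a rigidly held template, a primer pairing beyond the incoming nucleotide (+1) position may work until the NTP matching that position is added, probably through competition. Failed starts would then be scored as failed completion.

We will therefore end the primer opposite the structure's +1 base, regardless of duplex stability. Because supporting evidence is thin, we will test it at each temperature without that NTP, with it, and with all four. If products vanish instead of lengthening, we will shorten the overlap before calculating ratios, even if no-primer lanes are blank.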